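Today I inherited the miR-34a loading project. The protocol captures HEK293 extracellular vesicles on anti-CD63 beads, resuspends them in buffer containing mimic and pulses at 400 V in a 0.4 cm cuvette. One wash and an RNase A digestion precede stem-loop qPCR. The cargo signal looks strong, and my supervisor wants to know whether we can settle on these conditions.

The mimic meets unblocked beads, and that worries me. Bead-bound duplex can outlast both the wash and the enzyme, so this strong signal could be mostly background obscuring true uptake.

I will give the beads five minutes with 25 µg/mL poly(A) ahead of the cargo, keeping the carrier present throughout pulsing. That dose is only a starting point, so I will check that it lowers a no-pulse control. Our voltage supplies just 1 kV/cm. Once background is down, I will compare it with 1,200 V, after checking for arcing, because 3 kV/cm may load better.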